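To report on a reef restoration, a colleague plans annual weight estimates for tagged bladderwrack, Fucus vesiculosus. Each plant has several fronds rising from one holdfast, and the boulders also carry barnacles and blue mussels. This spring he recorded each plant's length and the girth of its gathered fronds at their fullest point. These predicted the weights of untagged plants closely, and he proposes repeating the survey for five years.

The close fit shows that the equation works on fronds that bundle freely. On this reef, a heavy mussel settlement could tie them together with byssus threads. The tape would then enclose shells as well as seaweed, and a good year for mussels could be reported as restoration success. Picking the fronds apart would tear away some of the growth he wants to document.

He should try taping around all fronds 2–3 cm above the holdfast, with the canopy left as it is. He should take this girth (c) and length (L) on about 200 untagged plants, then cut, clean and weigh them. After fitting ln(weight) = a + b ln(L × c), he can predict tagged plants' weights with a bias-corrected back-transformation. More scatter is a reasonable price for a measurement he can repeat without damage.

This advice comes from limited field experience with Ascophyllum, where neither inflation nor breakage was quantified. For bladderwrack, he needs to confirm that basal girth improves on length alone and that repeat readings agree.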